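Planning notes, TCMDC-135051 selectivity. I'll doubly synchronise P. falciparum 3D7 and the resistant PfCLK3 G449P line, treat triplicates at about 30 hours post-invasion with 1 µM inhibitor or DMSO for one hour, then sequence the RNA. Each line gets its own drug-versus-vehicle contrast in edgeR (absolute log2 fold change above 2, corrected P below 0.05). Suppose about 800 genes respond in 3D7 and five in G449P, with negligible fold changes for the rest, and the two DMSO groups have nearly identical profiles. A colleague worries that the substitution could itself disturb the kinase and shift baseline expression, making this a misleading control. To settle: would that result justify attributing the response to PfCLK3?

G449P makes PfCLK3 much less sensitive to the inhibitor while leaving the parasite's other potential targets unchanged. Effects that run through PfCLK3 should therefore disappear in the mutant, while off-target effects should persist in both lines. One hour of treatment leaves little time for stage drift or death to dominate.

Could the substitution itself mislead? It would have to shift those genes already, leaving the drug nothing further to change, or put the parasites in a broadly different state. Either would show up between the DMSO groups, and their profiles are nearly identical. Each line is also compared with its own vehicle, so small baseline offsets cancel. The negligible fold changes in the mutant rule out a similar response that merely missed the cutoffs.

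So yes, about 800 responding genes against five would justify attributing essentially the whole response to PfCLK3 inhibition at this dose and time. That includes downstream consequences as well as direct splicing effects. Any of the five that also respond in 3D7 can be listed as possible off-target effects.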